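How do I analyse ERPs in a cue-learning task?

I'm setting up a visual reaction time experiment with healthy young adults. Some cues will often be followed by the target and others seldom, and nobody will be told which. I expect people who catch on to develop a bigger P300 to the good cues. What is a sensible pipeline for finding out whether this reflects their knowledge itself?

**Best answer:** Go beyond subtracting the cue averages, since those trials usually differ in response time (RT) too. The enhancement can drop out of sight at matched RTs and turn up between fast and slow good-cue trials. Not every lab gets this, so test it yourself.

Take late trials from people who can tell you the rule, rather than just guess it. Use parieto-occipital amplitude at 300–600 ms post-cue, with one test for three within-person contrasts:

- Compare good- and poor-cue trials paired to under 5 ms in RT, then 10 and 15 ms.
- Compare the quickest and slowest thirds of good-cue trials.
- Compare unmatched good- and poor-cue subsets of the matched size, from the same people.

The last is essential, because a vanished effect means nothing if thinning the data also removes it. Compare matched and unmatched effects using confidence intervals.

If only matching clearly shrinks the effect, and quick trials have bigger P300s, call it performance-related and use the verbal reports for knowledge. If it outlasts matching, report cue information beyond speed.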